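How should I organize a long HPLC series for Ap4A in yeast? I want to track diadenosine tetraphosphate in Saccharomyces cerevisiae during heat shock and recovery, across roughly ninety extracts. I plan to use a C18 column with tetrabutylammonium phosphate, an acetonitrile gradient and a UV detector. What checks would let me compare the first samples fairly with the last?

Monitor peak shape, and establish separately that you can quantify Ap4A in extract.

The reason comes from E. coli extracts. With ion pairing on a particular kind of core-shell C18, ppGpp splits after 30–50 runs, long before the roughly 250 the column reportedly survives. Routine EDTA washing restores it. Whether Ap4A from yeast behaves similarly is something you will have to test.

Record a standard at the outset, then run a freshly thawed aliquot every ten injections. If it deforms, a wash is worth trying before you buy anything. Verify that your packing can take pH 8.0, flush with mostly water, apply 50 mM EDTA at pH 8.0, and flush again, since EDTA can drop out in acetonitrile. Re-equilibrate and reinject. If the shape returns, make the wash regular.

A handsome standard is insufficient, though. In E. coli, ppGpp still needs a separate anion-exchange run after washing. So compare spiked and unspiked extracts from both unstressed and heated yeast first. Commit your ninety samples to C18 if native Ap4A is measurable and resolved in both, and otherwise develop a second separation.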